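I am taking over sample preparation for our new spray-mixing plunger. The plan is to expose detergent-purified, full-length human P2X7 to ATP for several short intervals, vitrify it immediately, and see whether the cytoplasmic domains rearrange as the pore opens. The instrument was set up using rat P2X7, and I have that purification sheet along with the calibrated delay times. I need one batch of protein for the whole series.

Fast freezing will not make up for a poor extraction. The human channel requires more cholesteryl hemisuccinate (CHS) than the rat sheet's 8 mM, so I will solubilize in 40 mM DDM plus about 17 mM CHS. Otherwise, every time point could show a good ectodomain and pore above weak cytoplasmic density, which I might mistake for motion caused by ATP. The support for this dose is only qualitative. Before spraying anything, I will classify particles from an ATP-free grid and see how many are complete.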